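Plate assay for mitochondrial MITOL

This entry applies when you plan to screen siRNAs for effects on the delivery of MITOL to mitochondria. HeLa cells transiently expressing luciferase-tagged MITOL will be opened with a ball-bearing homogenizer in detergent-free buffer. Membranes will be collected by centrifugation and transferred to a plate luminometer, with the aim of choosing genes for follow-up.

1. Save every supernatant. Needle-homogenized HeLa cells leave a substantial share of transient 3Flag-MITOL unpelleted at 20,400 × g, despite its four transmembrane segments. Your tag and homogenizer differ, so start by checking control cells for the same behavior.
2. Read equal cell equivalents of pellet and supernatant in matched final buffer. Calculate supernatant/(pellet + supernatant), because a dim pellet alone confuses low expression with poor sedimentation.
3. Blot both control fractions for MITOL, Tom20 and LDH. This checks the separation and distinguishes full-length fusion from free luciferase.
4. Process nontargeting controls identically in each batch, and use their ratio as the baseline. Adding NMS-873 to inhibit p97 does not justify a baseline of zero, as the needle preparation gives the band even with 10 µM present.
5. Include Tom70 depletion as a positive control, since it sends almost all MITOL into the supernatant in the needle protocol.
6. Image intact cells for each candidate, because luminescence in a supernatant cannot establish a cytosolic location. Prioritize genes whose depletion changes both the ratio and the image.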